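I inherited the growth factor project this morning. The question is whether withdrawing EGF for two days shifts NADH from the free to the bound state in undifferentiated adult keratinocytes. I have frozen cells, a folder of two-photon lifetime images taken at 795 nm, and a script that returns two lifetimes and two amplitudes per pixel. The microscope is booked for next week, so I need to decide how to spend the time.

I should redo the imaging at 720–750 nm and test the slow component before calling it bound NADH. These cells are full of keratin even before they differentiate. It glows in the same band, and its lifetime of roughly 1.5 ns means my script will file it under bound NADH and still fit beautifully. The trouble escalates from about 780 nm, so the old images are badly placed.

Can I rescue them? Cropping to mitochondria is unreliable because keratin overlaps them, and I cannot depend on an extra exponential to extract it. My ratio would be about (1 − k) times the truth, where k is keratin's portion of the slow amplitude, but I have no value for k.

My first session therefore goes to an excitation sweep from 725 to 810 nm, with detection at 450–470 nm. I will run NADH alone, keratin alone and a mixture, followed by my keratinocytes and some fibroblasts. If the keratinocytes head toward 1.5 ns and the fibroblasts do not, keratin is the likely reason. I will settle on a single wavelength short of that bend, probably 740 nm, for both conditions.

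For analysis, I will make sure the script convolves a₁exp(−t/τ₁) + a₂exp(−t/τ₂) with our instrument response. My main comparison will be the distributions of τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂), which is steadier than the individual parameters. It still contains keratin, and a₁/a₂ must carry the word "apparent."

EGF withdrawal might itself change keratin levels and imitate a metabolic response, so I need parallel dishes for an immunoblot. If cells allow, I will add keratin 14 siRNA and a non-targeting control. A drop in τm would suggest interference even at my shorter wavelength. I must not subtract that drop as a correction, since knockdown could also disturb metabolism, pH or viscosity. This approach rests largely on solutions and cultured monolayers, so I will keep my conclusions to these cultures.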